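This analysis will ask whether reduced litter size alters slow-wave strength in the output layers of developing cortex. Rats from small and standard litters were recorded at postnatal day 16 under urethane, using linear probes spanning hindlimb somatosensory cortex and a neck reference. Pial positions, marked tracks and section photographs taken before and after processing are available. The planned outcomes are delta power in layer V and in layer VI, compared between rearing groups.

A hasty analysis would label the most negative channel as layer V and so report layer VI power under the wrong name. Choosing a fixed channel near 1,000 µm could instead sample an almost flat signal, where a small shift in the reversal looks like a large change in strength.

Adult delta reverses near 400 µm and is most negative in layer V. At days 14–16 it reverses gradually at about 750–900 µm, in layers IV–V, and is most negative in layer VI. Layer thickness is already adult-like, but middle-layer synaptic currents are immature and a deep generator dominates. We will therefore neither copy nor scale adult electrical landmarks.

1. Contacts will be expressed as depths below the pia.
2. Layers will be assigned from marked tracks, blind to group. Histological depths will be divided by √(section area after processing/area before). These labels will define both outcomes.
3. Delta power will be calculated at every contact as mean squared voltage at 0.5–3 Hz.
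4. The power trough will count as a reversal only if simultaneous waves have opposite signs on either side. Each group's median depth and spread will be reported. The reversal will substitute for a missing track only after calibration against histology at this age.
5. Ambiguous profiles will be examined with current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², for depth z and spacing h. We expect mainly deep sinks.
6. Power will be averaged within each layer and compared with litter as the experimental unit. Full depth profiles will accompany the comparison, so that a displaced trough is not mistaken for weaker activity.

Weak signals or a barely visible reversal will not justify exclusion, as both occur normally at this age. The expected depths rest on sparse evidence, and we will check them in each rearing group.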